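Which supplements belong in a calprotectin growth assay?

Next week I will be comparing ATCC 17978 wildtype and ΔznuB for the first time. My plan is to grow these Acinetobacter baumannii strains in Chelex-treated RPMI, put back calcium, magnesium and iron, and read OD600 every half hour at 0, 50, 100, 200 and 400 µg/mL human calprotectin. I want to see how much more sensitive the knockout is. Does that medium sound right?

A growth assay can only show a mutant lagging if the wildtype grows well enough to pull ahead. In Chelex-treated RPMI with manganese and zinc both scarce, both of your strains struggle even before calprotectin is added, and the knockout's extra sensitivity is lost from view.

Add manganese to a final 25 µM throughout your series, including the zero-calprotectin wells, and leave zinc out. The knockout, which handles zinc shortage badly, then falls behind. Why manganese brings this out is still unsettled.

Not every lab sees the same thing, so verify it on your plate. At 0 and 100 µg/mL calprotectin, also run both strains with neither metal, with 25 µM zinc, and with both metals. You are looking for a gap that appears with manganese and closes with zinc. Make sure, too, that manganese doesn't reduce the knockout's growth when calprotectin is absent.

View the raw curves first, then divide each 10–12 hour OD by the matching strain and medium's calprotectin-free value. Make the manganese-only series your main figure.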